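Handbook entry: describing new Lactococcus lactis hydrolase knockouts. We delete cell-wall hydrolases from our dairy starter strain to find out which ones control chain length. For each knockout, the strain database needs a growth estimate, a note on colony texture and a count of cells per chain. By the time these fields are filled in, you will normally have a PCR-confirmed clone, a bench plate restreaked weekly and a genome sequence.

Do not rely on the bench plate. A cell-separation amidase mutant can shed much of its growth and chaining defect in about five passages, with no suppressor detected by sequencing. The evidence is qualitative and from one other species, so check each knockout.

1. Freeze several independent clones at isolation, including tiny or sticky ones, because these may best preserve the defect. Rebuild if only restreaked material survives.
2. Log every transfer, including construction steps, since each allows adaptation.
3. Score immediately on plates, because sick clones may fail in broth.
4. Passage clones and parent at least five times, or more to match your bench culture, freezing intermediates. Compare early and late stocks together with minimal regrowth. This comparison is what exposes a fading defect.
5. Record all chain lengths and clumps in gentle wet mounts, since the longest chains reveal the change. Score other traits separately, as some may persist.
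6. Sequence both stages to seek mutations, and complement to confirm the gene's role. Neither certifies severity.

If the defect fades, enter both states with passage numbers and treat the earliest as your best estimate.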